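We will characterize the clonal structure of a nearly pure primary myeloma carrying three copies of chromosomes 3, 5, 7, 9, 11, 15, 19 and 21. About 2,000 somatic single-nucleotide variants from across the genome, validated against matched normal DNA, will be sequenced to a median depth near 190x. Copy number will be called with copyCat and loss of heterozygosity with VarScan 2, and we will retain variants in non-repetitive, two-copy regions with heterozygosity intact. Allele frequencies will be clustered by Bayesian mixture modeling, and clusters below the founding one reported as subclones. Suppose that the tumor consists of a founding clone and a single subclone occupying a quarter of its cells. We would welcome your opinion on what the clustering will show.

The risk I would weigh first is trisomic sequence slipping through your filter. A founding mutation on one of three copies sits near 33% allele frequency, which could pass for a subclone in two thirds of the cells. Your heterozygosity filter would not necessarily remove it, because trisomy retains both alleles. However, a false cluster would need a substantial stretch of sequence to be miscalled. In a nearly pure tumor, these whole chromosomes have about 50% more coverage than the disomic ones, making them easy calls for copyCat. They comprise roughly a third of the genome, so the two-copy majority still anchors the baseline. A few stray variants are possible, but a cluster is unlikely, and its confinement to those chromosomes would give it away.

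The other question is whether enough subclonal variants survive to be resolved. Your filters should leave roughly several hundred to 1,300 variants, depending on how many lie in repeats. Heterozygous mutations in a quarter of the cells have an expected frequency of 12.5%, or about 24 supporting reads at 190x. Sampling gives a standard deviation of about 2.4 percentage points there and 3.6 points at 50%, both small beside the 37.5-point gap. Shallower initial discovery could undercount the subclone's mutations, but a few dozen, just a few percent of the retained set, would be ample.

I expect two well-separated clusters: the founding clone at or just below 50%, and the subclone near 12 to 12.5%. Most founding variants should fall between about 42 and 57%, and most subclonal ones between about 8 and 17%. The ratio of the cluster means will recover a subclone occupying about a quarter of the tumor cells, so your plan should give the right structure as it stands.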